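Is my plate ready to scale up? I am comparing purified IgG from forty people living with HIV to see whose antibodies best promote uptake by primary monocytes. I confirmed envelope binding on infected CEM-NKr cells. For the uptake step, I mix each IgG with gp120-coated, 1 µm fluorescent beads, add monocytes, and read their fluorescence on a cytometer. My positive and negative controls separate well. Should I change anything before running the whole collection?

You can scale up as planned. The combination of CEM-NKr and monocytes deserves attention when the cells themselves are what must be swallowed. They are larger than monocytes, which probably explains why active antibodies can give no detectable uptake. Primary CD4+ T cells are the default for that job. Labs do not all see the same thing, so anyone using whole cells should compare the two directly.

Your CEM-NKr cells appear only in the binding test. The monocytes receive 1 µm beads, which they can easily enclose, so that concern does not apply.

Keep the IgG concentration, bead-to-cell ratio and incubation time constant. Put HIV-negative IgG, no-antibody wells and your positive reference on every plate. Gate single monocytes, multiply the percentage that are bead-positive by the mean fluorescence of those positive cells, and subtract the no-antibody score. Run replicates, and use the reference to track variation between monocyte donors.

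Report the outcome as uptake of gp120-coated beads, since ingestion of whole infected cells is a separate question.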